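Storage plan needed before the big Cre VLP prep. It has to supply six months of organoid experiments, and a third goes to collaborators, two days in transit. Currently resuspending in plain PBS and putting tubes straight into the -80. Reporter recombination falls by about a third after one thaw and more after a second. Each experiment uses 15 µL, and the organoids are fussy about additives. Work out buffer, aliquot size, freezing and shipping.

I'd use PBS with 5% sucrose, snap-freeze 20 µL single-use aliquots, and ship on dry ice. Your losses look like freeze-thaw damage, which sucrose should reduce and single-use tubes will limit to one cycle.

1. Pilot the buffer first. Split a small prep between plain PBS, 5% sucrose and 10% sucrose (w/v), freeze overnight, and compare with an unfrozen sample at nonsaturating reporter doses. Test each buffer alone on organoids too. Adding 15 µL of 5% sucrose to 500 µL of medium gives only 0.15%, but small transduction volumes need more care.
2. Resuspend the big prep in the best tolerated, sterile-filtered buffer. Let pellets soften on ice for an hour or two, pipette without foaming, and pool them so that every tube matches.
3. Dispense 20 µL into low-binding screw-cap tubes, leaving margin to recover 15 µL. For one experiment a week, allow 26 tubes plus 6 for spares and titration, and 16 for your collaborators. That is 48 tubes, or about 1 mL.
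4. Freeze in liquid nitrogen or a metal block chilled on dry ice, then store at the back of the -80, ideally split between two freezers.
5. Thaw quickly in your fingers, move to ice, and use promptly without refreezing. Set doses from a thawed aliquot, and recheck at three and six months.
6. Ship on Monday or Tuesday with 5 to 10 kg of dry ice in a vented, insulated box labelled UN1845, enough for a delay. Seal tubes in a gas-tight pouch because CO2 can acidify small samples. Ask the recipients to remove the pouch and leave the tubes at -80 for a few days before thawing, then check one on reporter cells.

If recovery stays poor, try 5% trehalose or swap PBS for HEPES-buffered saline, since phosphate buffers acidify during freezing. If the organoids reject both sugars, keep single-use PBS aliquots and make about 50% more to cover the known loss.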